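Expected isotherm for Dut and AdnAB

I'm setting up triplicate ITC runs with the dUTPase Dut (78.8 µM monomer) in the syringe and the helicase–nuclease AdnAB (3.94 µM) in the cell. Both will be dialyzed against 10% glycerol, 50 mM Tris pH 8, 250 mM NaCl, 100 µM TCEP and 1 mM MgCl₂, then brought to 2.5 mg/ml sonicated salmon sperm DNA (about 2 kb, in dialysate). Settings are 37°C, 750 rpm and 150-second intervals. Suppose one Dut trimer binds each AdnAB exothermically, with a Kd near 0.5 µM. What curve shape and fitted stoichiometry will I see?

Your syringe holds 26.3 µM Dut trimer, and the cell concentration divided by Kd gives a c value near 8, enough for a rounded transition. What remains is whether the injected Dut, and the heat it produces, end up where the fit assumes.

The DNA travels in with Dut, but it is at the same concentration in the same dialysate on both sides, so there is essentially no DNA dilution heat. It amounts to roughly 3.8 mM base pairs and 3.8 µM ends, so AdnAB may not be fully end-bound. However, each injection displaces as much DNA as it adds, and AdnAB has already equilibrated with that pool. Exchanging about 1% of the volume should cause only slight re-equilibration, too little and too gradual to mimic your transition. Without ATP, AdnAB cannot processively digest the duplex, and trimming of single-stranded tails should be minor.

Heat could also be left uncounted if viscosity slowed mixing until peaks overlapped. Fragments of 2 kb at this concentration should raise viscosity only a few-fold, as a rough estimate, so 750 rpm and 150 seconds should suffice in a small-cell instrument.

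Finally, some AdnAB remains unbound when the syringe empties. Assuming about 40 µl is injected into 200 µl, you will reach roughly 4.2 monomers, or 1.4 trimers, per AdnAB and about 80% saturation. That passes equivalence but misses the final plateau, which costs precision without moving the transition.

You should see exothermic peaks tracing a shallow sigmoid with a truncated tail, starting near 90% of the full binding enthalpy and ending near 20%. Entering Dut as monomer should give N near 3, with enthalpy per monomer and an apparent Kd near 1.5 µM. Entering 26.3 µM trimer should give N near 1 and Kd near 0.5 µM. Take the background from Dut injected into matched DNA buffer, because your last injections will still contain binding heat.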